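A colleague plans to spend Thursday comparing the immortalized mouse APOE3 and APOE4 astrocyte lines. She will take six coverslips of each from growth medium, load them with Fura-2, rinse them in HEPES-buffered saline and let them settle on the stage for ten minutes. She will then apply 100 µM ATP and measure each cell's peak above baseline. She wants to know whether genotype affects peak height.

The bath needs changing, because this plan will give a false negative. With serum present, APOE4 peaks are about 2.5 times as high as APOE3 peaks. Just 2-5 minutes without serum lipoproteins lifts APOE3 peaks to the APOE4 level, so the difference will be gone before her cells finish settling. She should record in DMEM with 10% fetal bovine serum and keep that serum in every rinse, the perfusate and the ATP solution. Any coverslips she wants to run in saline belong in a separate group, labeled as lipid withdrawal.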